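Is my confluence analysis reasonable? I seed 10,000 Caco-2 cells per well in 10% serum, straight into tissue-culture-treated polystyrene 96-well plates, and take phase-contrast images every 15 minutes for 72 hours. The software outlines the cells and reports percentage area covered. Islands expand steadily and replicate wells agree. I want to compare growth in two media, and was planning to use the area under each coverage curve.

Yes, go ahead. Check the outlines against raw images at early, middle and late times, using the same segmentation settings for both media. Calculate the area under each curve over the same interval, average replicate wells, and compare independent experiments. Confirm that starting coverage is similar, and remember that area reflects spreading as well as division.

Surface preparation becomes a particular concern when Caco-2 cells are measured on gold nanocup sensors. Those respond only to material very near the metal, so weak adhesion and light seeding give a faint, sparse signal. There, a washed coat of 100 µg/mL polyethyleneimine and 20,000 cells per well are a sensible start. Reports differ among laboratories, so users of those plates should verify the benefit against bare gold.

You are using phase contrast on treated polystyrene. Your cells attach well, and their visibility does not depend on lying within a thin sensing layer. You have no reason to add a coating or double the seeding, which would only shorten the growth window you want to compare.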